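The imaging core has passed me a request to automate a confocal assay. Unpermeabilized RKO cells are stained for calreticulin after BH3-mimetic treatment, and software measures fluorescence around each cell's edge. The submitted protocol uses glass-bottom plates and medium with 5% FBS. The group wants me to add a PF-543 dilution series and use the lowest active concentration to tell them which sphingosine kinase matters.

Before worrying about segmentation, I need to change what the cells sit in. FBS brings its own sphingosine-1-phosphate (S1P), so cells could keep receiving the product after SphK1 has stopped making it. My lowest active dose might then be micromolar, tempting me to name SphK2 without justification. Better images would not correct that.

After 24 hours in complete medium, I'll rinse and switch to 5% delipidated FBS, leaving matched wells in ordinary serum. Both sets get the PF-543 series for 20–24 hours, with and without mimetics adjusted to be submaximal in that medium. For each serum, I'll divide edge intensity under combined treatment by intensity under mimetics alone.

The delipidated 100 nM wells matter most, since an increase there suggests that blocking SphK1 is enough in those conditions. I'll lean toward SphK2 or another target only if the micromolar requirement survives lipid removal with SphK1 demonstrably inhibited.

Support for masking is thin, and stripping serum removes more than S1P. I'll reserve wells for albumin-bound S1P add-back and a genetic check in delipidated medium.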